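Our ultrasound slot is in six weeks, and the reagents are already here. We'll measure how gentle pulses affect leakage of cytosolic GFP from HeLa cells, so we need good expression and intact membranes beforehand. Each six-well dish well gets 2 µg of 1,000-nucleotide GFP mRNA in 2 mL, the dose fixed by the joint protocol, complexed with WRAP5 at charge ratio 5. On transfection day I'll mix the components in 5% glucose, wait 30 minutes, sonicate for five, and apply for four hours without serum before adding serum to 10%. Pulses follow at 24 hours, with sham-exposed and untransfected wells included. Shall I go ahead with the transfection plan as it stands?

We need cells that are both bright and sealed, so let's first work out how much peptide they will see. At about 330 g/mol per nucleotide, 2 µg of mRNA carries 6 nmol of phosphate, and charge ratio 5 calls for 30 nmol of positive charge. From memory, WRAP5 has four arginines plus its free amino terminus, so we need about 6 nmol of peptide, which is 3 µM in 2 mL. Only a fifth of that charge is needed to neutralise the RNA, so much of the peptide could be free or loosely bound.

That matters because WRAP5 is an amphipathic peptide that works by perturbing membranes. As I recall, its usual siRNA formulations use several hundred nanomolar. We would be several times higher, for four hours, without serum to bind the excess. Peptides of this kind can start damaging cells in the low micromolar range, though I don't know the threshold for these complexes. Nor can we assume that good siRNA delivery means good translation of a much longer cargo.

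The other steps are less troubling. The glucose is diluted into medium, HeLa cells tolerate four hours without serum, and 24 hours suits mRNA expression. Brief bath sonication is unlikely to destroy condensed RNA. Transient pores should also reseal overnight, but that would not restore cells already lost or badly stressed. Our sham and untransfected wells would reveal such trouble only once we had spent the slot.

So the plan carries a real risk of giving us dim or damaged cells, and we shouldn't take it untested to the ultrasound day. With the reagents here and six weeks available, let's run one pilot now, keeping the mRNA at 2 µg and comparing ratio 5 with ratios 2 and 3. At 24 hours we score GFP and propidium iodide exclusion among all cells, floaters included, against untransfected wells. We then use the lowest ratio that gives bright, intact cells, or change carrier if none does.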